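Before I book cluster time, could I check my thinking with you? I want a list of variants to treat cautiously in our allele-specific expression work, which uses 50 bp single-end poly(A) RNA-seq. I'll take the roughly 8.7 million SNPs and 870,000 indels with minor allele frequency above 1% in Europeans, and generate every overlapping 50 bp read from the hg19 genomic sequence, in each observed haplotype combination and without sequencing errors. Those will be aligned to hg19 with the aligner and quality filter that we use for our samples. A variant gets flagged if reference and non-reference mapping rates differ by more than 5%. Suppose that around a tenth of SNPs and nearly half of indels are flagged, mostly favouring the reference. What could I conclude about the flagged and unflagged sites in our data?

The main mismatch to consider is that your simulated reads are genomic, whereas some real reads cross splice junctions. Those have different flanking sequence and may align differently. To undermine the list, that would have to change the classification of a large share of your expressed variants. At 50 bp, though, junction reads are a minority, roughly 10–20%, and variants more than 49 bases from a junction aren't covered by them at all. That includes many sites in long 3′ UTRs. Nearer junctions, unspliced reads usually still contribute, and causes of bias such as indels, clustered variants and paralogy often persist. I'd expect some errors near exon boundaries, especially in short exons or genes with processed pseudogenes, without the overall picture changing.

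Your reads are also error-free and evenly tiled. A real sequencing error can push a non-reference read over the mismatch limit, and uneven coverage can emphasise the troublesome read positions. With good-quality reads, this should mainly shift borderline sites and leave a small residual reference bias. The much higher flag rate for indels makes sense, since gaps are hard to place in short reads.

So I'd book the time. You could conclude that flagged sites are prone to allele-dependent mapping with your read length, aligner and filter, and should be excluded or treated cautiously, particularly indels. A flag doesn't rule out true allele-specific expression, and the simulated difference isn't an exact correction factor. Unflagged sites should be largely free of substantial mapping bias, though they aren't guaranteed clean where there are nearby junctions or rare variants you didn't simulate. The flagged fractions are genome-wide, so recalculate them for your expressed heterozygous sites, and check that the average reference fraction moves towards 0.5 after filtering.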